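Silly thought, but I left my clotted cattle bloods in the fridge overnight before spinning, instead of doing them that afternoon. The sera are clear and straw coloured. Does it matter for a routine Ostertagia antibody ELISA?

No, that's fine. Antibodies are stable overnight on the clot in the fridge, and clear, straw coloured sera show there's no appreciable haemolysis. Run the ELISA as usual. The separated sera will keep for about a week at 4°C, or freeze them at minus 20°C for longer.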